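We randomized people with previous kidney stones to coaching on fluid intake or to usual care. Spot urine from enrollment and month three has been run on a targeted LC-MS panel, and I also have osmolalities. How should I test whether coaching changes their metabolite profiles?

First establish that each analyte is still quantifiable in your most dilute urine and falls along with osmolality. Review those chromatograms, count results below the quantification limit by arm and visit, and plot raw concentration against osmolality on log axes, including within those groups. Divide by osmolality only where measurements are sound and slopes are reasonably near one. Analyze flat analytes undivided, and keep nondetects censored. Coaching should dilute the urine, so dividing a steady blank signal or a filled-in constant would manufacture an increase in precisely the arm you treated.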